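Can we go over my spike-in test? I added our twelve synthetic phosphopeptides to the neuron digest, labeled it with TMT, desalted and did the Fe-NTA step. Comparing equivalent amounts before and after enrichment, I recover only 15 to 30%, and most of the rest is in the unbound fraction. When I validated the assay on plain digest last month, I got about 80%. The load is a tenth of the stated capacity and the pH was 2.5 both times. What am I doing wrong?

Probably nothing, except using conditions validated on unlabeled peptides. TMT leaves the phosphate intact, but labeled phosphopeptides can pass through Fe-NTA in buffers that work for plain digest, even 6% acetic acid. Try equilibrating and loading in 0.5% acetic acid without acetonitrile, at about pH 3. Wash with 1% TFA in 80% acetonitrile, then 0.5% acetic acid, so the stringent step follows binding. The best acid level may differ for your resin.

Labeling leftovers could also interfere. Quenched TMT reagent can follow peptides through C18, and hydroxylamine quenching produces hydroxamic acids, which bind iron.

To separate these, enrich small aliquots of the same neuron digest on fresh resin in your usual buffer: unlabeled standards in plain digest, the same plus a peptide-free TMT reaction that you have quenched and desalted, and your labeled sample. Load a second labeled aliquot in 0.5% acetic acid.

- If only the labeled sample is poor, suspect the tags, and adopt the milder buffer if it helps. Also try binding for 30 minutes in a small volume with twice the resin.
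- If the mock reaction lowers recovery, it is carryover. Use less TMT, acidify below pH 3, wash the C18 with at least ten bed volumes of 0.1% TFA followed by 5% acetonitrile in TFA, and dry fully. Check that your most hydrophilic standards survive.
- If all are poor, suspect the resin, loading buffer or lysis contaminants such as EDTA. Replace the reagents and precipitate the protein before digestion.

Keep the unbound fractions, since you can desalt and enrich them again in the milder buffer. If recovery stays low, enrich first and label afterward, accepting a little more variation between channels.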